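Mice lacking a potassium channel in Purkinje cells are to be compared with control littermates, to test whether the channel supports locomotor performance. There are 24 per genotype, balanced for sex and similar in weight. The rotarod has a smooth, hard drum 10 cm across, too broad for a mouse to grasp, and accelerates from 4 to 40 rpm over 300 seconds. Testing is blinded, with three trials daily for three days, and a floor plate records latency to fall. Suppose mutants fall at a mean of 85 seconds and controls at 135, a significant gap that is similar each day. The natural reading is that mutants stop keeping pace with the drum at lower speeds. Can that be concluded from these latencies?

Let's turn the times into speeds first. The drum gains 36 rpm over 300 seconds, so the mutants come off at about 14 rpm and the controls at about 20. With a circumference of roughly 31 cm, that's around 7.4 versus 10.6 cm per second. Both groups are well past the start and well short of the cutoff, so neither mean is pressed against a limit.

Now, the plate only knows when a mouse lands. Does that mean the same thing in both genotypes? On a narrow, ridged rod, a mouse can stop walking, hang on and ride around. If controls did that better, we'd mistake a difference in grip for a difference in stepping. But this drum is smooth, hard and too broad to grasp. A mouse that stops stepping at 14 rpm is carried a quarter turn in about a second, so falling should closely follow losing pace in either group. That delay can't supply a 50-second gap.

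What else travels with genotype? Body size affects balance, but weights are similar and the sexes are balanced. Littermates take care of background and rearing, while blinding and automatic timing cover placement and scoring.

Could the mutants be jumping off deliberately? The plate would count that as a fall. But I'd expect a learned escape to change the gap with experience, and immediate bolting to give very short times. Here the gap holds across three days, and mutants average well over a minute of walking. Jumping would have to mimic a stable speed limit, which is a strained explanation. That steady gap also argues against first-day nerves or slower learning alone.

Then there's fatigue, since speed and elapsed time rise together. We're talking about a minute and a half at walking pace, though, and a mouse that tired that quickly would still be failing to keep up. That bears on why they lose pace, as would poor balance or mistimed steps, and your reading doesn't claim to separate those.

So yes, with those results I'd conclude that the mutants stop keeping pace at lower speeds on this accelerating drum.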